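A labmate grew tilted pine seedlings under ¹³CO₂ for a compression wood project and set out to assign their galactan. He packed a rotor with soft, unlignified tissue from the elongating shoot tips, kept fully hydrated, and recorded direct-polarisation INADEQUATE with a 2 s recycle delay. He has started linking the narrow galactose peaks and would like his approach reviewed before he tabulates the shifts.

A hasty review would wrongly reject his spectrum because the project concerns compression wood. In that lignified tissue, galactan is relatively immobile and disordered, and assigning its broad lines calls for short-mixing spin diffusion with opposite-wood subtraction. His rotor, however, contains growing shoot tips. These have hydrated primary walls, where galactan is mobile, as his narrow peaks bear out. His experiment is the right one. He should start at C1 near 105 ppm, follow bonded pairs through their shared double-quantum frequencies to C6, and tabulate the shifts as planned.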